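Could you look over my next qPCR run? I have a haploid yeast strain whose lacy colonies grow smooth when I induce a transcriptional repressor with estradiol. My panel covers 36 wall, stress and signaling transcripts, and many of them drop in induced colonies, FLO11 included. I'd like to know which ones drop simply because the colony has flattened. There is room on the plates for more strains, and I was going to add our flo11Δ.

Add cis3Δ too, because you need a colony that flattens while FLO11 stays on. Deleting FLO11 has broad effects of its own, even lowering its upstream regulators TEC1 and MGA1. Your induced cells also lose FLO11 expression, so they could match that deletion even if flattening does almost nothing.

1. Use two independent isolates of each deletion, made in the parent without the inducible construct. Grow all strains with and without estradiol.
2. Check that cis3Δ is smooth and keeps most of its FLO11 RNA. It has little testing across backgrounds, so try another structural gene if it fails.
3. With validated reference genes, calculate log2 fold change as −ΔΔCt against the identically treated parent.
4. Compare effect sizes for your strongest responders, taking the least perturbed of the equally smooth strains as your estimate of flattening.

A similar drop in all smooth strains is a candidate shape effect. A drop shared only with flo11Δ fits a response to reduced Flo11, which you could test by maintaining FLO11 expression during induction. Drops unique to induction point to other actions of the repressor.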